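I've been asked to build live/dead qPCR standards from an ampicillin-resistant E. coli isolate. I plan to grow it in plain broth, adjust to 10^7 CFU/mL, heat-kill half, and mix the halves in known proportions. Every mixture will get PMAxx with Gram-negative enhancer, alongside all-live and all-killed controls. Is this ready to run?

Unequal cell input would be the usual worry, but everything comes from one suspension.

What catches my eye is that I'm judging survival indirectly, through dye exclusion. Any treatment that opens living cells would make them count as dead. Ampicillin followed by enhancer can silence even resistant E. coli, possibly through wall stress, without upsetting live or heat-killed controls. Tetracycline instead needs enhancer, which is why susceptibility tests need conditions chosen for each drug on exposed resistant and susceptible strains.

That failure requires drug exposure, though. My isolate carries resistance but grows in plain broth, and drug-free cells tolerate the enhancer. My controls are the very materials I'm mixing.

I'll run it as written, with 25 µM PMAxx and 1× enhancer, 10 minutes in darkness, and 10 minutes of light on ice.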